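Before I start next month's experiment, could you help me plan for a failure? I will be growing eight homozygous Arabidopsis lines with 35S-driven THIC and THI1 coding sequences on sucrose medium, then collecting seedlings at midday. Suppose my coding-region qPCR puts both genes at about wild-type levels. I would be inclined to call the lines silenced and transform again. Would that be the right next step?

That result would not establish silencing. Seedlings with both transgenes can have ordinary transcript totals while expressing the construct and holding more than ten times as much free thiamin. Native expression probably drops enough to mask the added RNA. Thiamin pyrophosphate (TPP) represses native THIC through a riboswitch in its 3′ untranslated region, which your transgene lacks.

Design a transgene-specific assay for each gene now, placing one primer in transcribed construct sequence outside the coding region. Confirm that wild type is negative, and run these assays on the same cDNA as your totals. To see whether native transcripts have declined, amplify an untranslated stretch that every splice variant contains and your construct omits.

Freeze extra seedlings for LC-MS/MS of free thiamin, thiamin monophosphate and TPP, because expression is no assurance of yield. Report free thiamin separately from total B1, which rises about threefold at best and stays flat when TPP losses balance the gain.

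Keep any line that expresses both transgenes and gains total B1, and transform again only if none of the eight does.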